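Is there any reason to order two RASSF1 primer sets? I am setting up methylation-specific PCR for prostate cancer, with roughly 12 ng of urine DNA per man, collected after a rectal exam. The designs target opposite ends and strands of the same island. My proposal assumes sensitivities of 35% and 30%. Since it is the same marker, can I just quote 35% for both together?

Quoting 35% would probably leave out many patients detected only by the second set. Even after an exam, tumor fragments are scarce, and different regions and strands drop out separately.

Start from independence: 0.35 + 0.30 − 0.35 × 0.30 = 0.545. Because both depend on tumor shedding, keep about 70% of the gain: 0.35 + 0.7 × 0.195 gives roughly 49% positive by either set. Repeat this for controls, as false positives build up too. That 70% is only loosely established, so verify it on real urine.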